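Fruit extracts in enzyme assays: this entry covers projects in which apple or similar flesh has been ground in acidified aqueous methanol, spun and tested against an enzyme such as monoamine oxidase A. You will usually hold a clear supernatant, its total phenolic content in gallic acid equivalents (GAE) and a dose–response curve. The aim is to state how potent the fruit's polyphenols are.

Such data arise from two measurements on one mixture: the enzyme responds to every inhibitor present, while the dose is labelled only as phenolics. Apple supernatants also carry thaumatin-like protein, whose isolated fraction inhibits monoamine oxidase A.

1. Load extract from 20–35 mg of flesh on a reducing 15% SDS gel, because clarity does not show that protein is gone. With Coomassie, apple gives a band near 33 kDa. Identifying it requires mass spectrometry.
2. Fractionate on Superdex 75 in non-denaturing buffer so that the protein remains testable. Expect it around 0.6 column volumes.
3. Collect well beyond one volume, since phenolics cling to the resin. Release the remainder with 1 mL of 1 M NaOH, neutralising quickly to limit degradation.
4. Repeat the gel and GAE measurement on the phenolic pools to verify removal and establish doses.
5. Test crude, protein and phenolic samples with matched blanks, quoting protein potency in protein units. Activities may not add, so arithmetic cannot replace this step.

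The evidence is limited to one apple cultivar in vitro, so check each new fruit or solvent.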